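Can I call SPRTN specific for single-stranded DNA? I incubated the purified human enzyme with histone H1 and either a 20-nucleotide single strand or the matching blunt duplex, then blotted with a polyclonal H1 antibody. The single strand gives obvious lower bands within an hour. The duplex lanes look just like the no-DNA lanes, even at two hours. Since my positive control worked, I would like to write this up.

Not yet, because your duplex lanes are inconclusive. Short blunt duplexes can activate SPRTN in vitro, but mainly to clip about 2 kDa from H1's C-terminus. The remainder keeps roughly 90% of its mass and most epitopes, so it can pass for intact H1. Your positive control shows only that you can detect deeper cuts.

Put a single Cy5 on a cysteine at the very C-terminus and remove free dye thoroughly. Even a short clip will now take fluorescence out of the full-length band.

Mix 2 µM SPRTN, 1 µM labeled H1 and 2.7 µM DNA in 150 mM NaCl at pH 7.4 and 30°C, and sample over two hours. Run a Tris-Tricine gel, keep the front on it, and scan entire lanes before staining. Look especially near the bottom. Any product accumulating above the no-DNA and no-enzyme controls counts as activation, and full-length signal should fall as it rises.

Purify the duplex to exclude leftover single strands, and include catalytically inactive SPRTN to check for contaminating proteases.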